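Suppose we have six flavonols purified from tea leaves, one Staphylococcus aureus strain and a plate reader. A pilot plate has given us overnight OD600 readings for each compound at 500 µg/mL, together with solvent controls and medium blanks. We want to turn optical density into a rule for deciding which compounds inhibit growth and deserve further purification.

The natural first move is to discard whatever allowed growth at 500 µg/mL. That is valid only if inhibition never falls as concentration rises. Yet some flavonols, at two to four times their minimum inhibitory concentration (MIC), merely delay growth, and the culture catches up overnight. One turbid well therefore cannot establish "MIC > 500."

The design follows from this. An effective window may cover just one or two doublings, so the steps must be twofold. Its position is unknown, and other flavonols need high concentrations or kill without regrowth, so each series must span about 8–512 µg/mL at constant solvent.

Each reading combines cells, medium and compound. Subtracting matched cell-free blanks estimates the cells' share, which gives:

Percent inhibition = 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

Averaging across doses or forcing a sigmoid would hide a window. We therefore evaluate every well and advance any compound reaching about 50% anywhere.

The evidence for reversal is narrow, and laboratories differ over identical compounds, so check apparent windows in your strain with repeated 24-hour growth curves.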